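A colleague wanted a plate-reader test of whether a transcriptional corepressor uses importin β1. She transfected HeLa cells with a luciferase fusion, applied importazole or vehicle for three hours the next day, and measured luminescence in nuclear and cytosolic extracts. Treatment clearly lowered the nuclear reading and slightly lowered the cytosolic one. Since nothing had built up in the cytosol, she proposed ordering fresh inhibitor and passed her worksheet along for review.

**Review:** These readings give no reason to discard the stock. Expecting a cytosolic rise assumes a constant supply of fusion protein. Importazole can reduce the amount of a transiently expressed protein within three hours, so both extracts may give less light while import is inhibited. Reduced plasmid transcription is one possible, untested cause. Reporting the nuclear drop alone would also mislead, because it includes any overall loss.

The repeat should go as follows.

1. Most importantly, transfect parallel wells with a non-nuclear protein carrying the same luciferase under the same promoter. Give each construct both drug and vehicle.
2. Reserve some whole lysate before separating each sample. Blot the fractions for lamin and GAPDH to confirm clean separation.
3. Read within the linear range and subtract blanks. Calculate N as nuclear luminescence over lamin, and C as cytosolic luminescence over GAPDH. These long-lived markers correct for input but may not reveal falling expression.
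4. Take the control's cytosolic change as the estimate of general decline, and its nuclear reading as background.
5. Calculate R = (N_drug/N_vehicle)/(C_drug/C_vehicle) within each of at least three independent experiments. A uniform loss cancels out. Do not trust R when nuclear readings approach background.
6. Conclude that import is impaired only if R is consistently under one and the control lacks a similar nuclear loss. A value near one points to lower abundance alone.
7. Compare drug and vehicle whole lysates for each fusion, ideally by blot as well as luminescence. The evidence for a decline comes from a few related proteins in one cell line, and findings elsewhere are mixed. The control may also turn over differently from the corepressor. If totals fall steeply, assess viability and cut the dose or time.

If the result holds, seek support from importin β1 co-immunoprecipitation and from imaging mutants that bind it poorly.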